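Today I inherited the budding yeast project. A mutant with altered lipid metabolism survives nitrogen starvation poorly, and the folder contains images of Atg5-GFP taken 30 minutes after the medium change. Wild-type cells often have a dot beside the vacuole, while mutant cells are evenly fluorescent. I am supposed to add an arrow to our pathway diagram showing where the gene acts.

My first impulse is to point at Atg5 recruitment. But a dot requires clustering, and the same amount of protein on scattered little membranes might be invisible. I need to know how much remains bound.

I will grow and starve both strains exactly as for imaging, with unstarved controls. After cold, detergent-free lysis, I will clear debris, set aside total lysate, and ultracentrifuge. I will blot lysate, supernatant and pellet for Atg12–Atg5 and Atg16, using Dpm1 for membranes and Pgk1 for cytosol. My key number is the mutant pellet's target/Dpm1 ratio divided by the wild type's. Atg8 lipidation needs its own 13% gel with 6 M urea, including an atg5 deletion to identify Atg8–PE.

If association drops with totals unchanged, my arrow goes at recruitment or retention. If it holds or rises while Atg8–PE falls, the arrow probably belongs after binding, at or before lipidation. If both hold, I will suspect assembly. Pelleting cannot establish phagophore localization, and I will need flotation to check for aggregates.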